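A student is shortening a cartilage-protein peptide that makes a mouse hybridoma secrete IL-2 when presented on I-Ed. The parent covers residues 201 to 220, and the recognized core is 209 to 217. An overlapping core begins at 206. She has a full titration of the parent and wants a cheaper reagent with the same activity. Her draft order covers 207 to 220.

**1. Where should she start?**
She should start at 205, keeping four native residues before the core. Residues 205 and 206 may add severalfold to potency, so deleting them can cost more than the overlapping register does.

**2. Could glycines replace those two?**
They would probably help only partly, because side chains can matter as well as length.

**3. When could she cut further?**
She could if repeated parallel titrations, with matching C-termini and terminal chemistry, preserve the parent's EC50 and maximum. The default rests mainly on one epitope, so she should test starts at 205, 206 and 207.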